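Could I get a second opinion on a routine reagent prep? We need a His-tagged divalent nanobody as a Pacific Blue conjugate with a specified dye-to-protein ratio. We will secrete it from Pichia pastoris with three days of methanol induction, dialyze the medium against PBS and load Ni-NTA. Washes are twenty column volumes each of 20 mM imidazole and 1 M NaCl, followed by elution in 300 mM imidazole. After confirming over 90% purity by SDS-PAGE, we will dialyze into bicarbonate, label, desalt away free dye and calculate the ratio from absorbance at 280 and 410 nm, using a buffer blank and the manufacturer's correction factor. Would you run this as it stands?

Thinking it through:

Will the protein bind the resin? Pichia medium can interfere with nickel capture, but dialysis into PBS should handle that. Will imidazole disturb labeling? Thorough dialysis into bicarbonate should remove it. Could free dye inflate the ratio? It could, but Pacific Blue is small and should desalt well.

Is the dye then the only thing absorbing at 410 nm? Here I have doubts. Pichia cultures induced with methanol for days often release yellow, green or brown material. Some can survive dialysis and follow a secreted protein through purification. Such pigment can absorb at both 280 and 410 nm.

Would the washes clear it? They should remove weak nickel binders and material held by charge. High salt is much less useful against pigment held by hydrophobic contacts. Would the gel warn me? Probably not. A protein stain can show over 90% purity while missing a nonprotein absorber. The buffer blank contains no pigment either, and the manufacturer's factor corrects only for the dye's own absorbance at 280 nm.

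Could the error matter? Pacific Blue absorbs fairly weakly for a labeling dye, so modest background can count as substantial labeling. Extra absorbance at 280 nm also distorts the protein estimate. An underlabeled batch could appear to meet your specification. I consider this a real risk, though I cannot predict how much pigment your prep will retain.

I would run it with one added check. Before labeling, scan the dialyzed protein from 250 to 600 nm. If absorbance at 410 nm is negligible beside the expected dye signal, use your calculation as planned. If it is appreciable, determine the labeling ratio by intact mass spectrometry instead.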